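A voltage-sensitive dye is meant to report cell voltage. It is calibrated with potassium steps whose voltages are calculated from assumed ion permeabilities. Overstate the sodium and chloride permeabilities, and the curve stays smooth while the fitted sensitivity comes out too high.

MRI can map brain blood flow by magnetically labelling water. The usual analysis allows cerebrospinal fluid no signal, although labelled water reaches it, so neighbouring grey matter gets the credit. In both methods, an adjustable number pays for an untested input.

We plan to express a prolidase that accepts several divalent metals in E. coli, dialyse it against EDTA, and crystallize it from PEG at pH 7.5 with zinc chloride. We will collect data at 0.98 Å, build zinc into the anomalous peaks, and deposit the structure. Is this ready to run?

Not yet, because the recipe dictates the element, and a fit bends its free parameters around whatever is dictated. Zinc corresponds to the assumed permeabilities, and occupancy to the dye's sensitivity. Manganese, with 23 electrons against 28, would refine as roughly 0.8 of a zinc, suggesting an incompletely filled site. Unlike the MRI error, this needs more than an extra fitted term.

An M17 aminopeptidase from E. coli can keep manganese at both sites through EDTA and zinc-only crystallization, and still give strong anomalous peaks near 1 Å. For prolidase this is only a suspicion, so check before final refinement.

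1. Back-soak a crystal and record its X-ray fluorescence. Manganese emits at 5.90 keV and zinc at 8.64 keV.
2. Collect from that crystal at 0.98 and 1.305 Å, either side of the zinc edge, keeping Friedel mates separate.
3. Compare anomalous peaks at equal resolution. Expect long-to-short wavelength ratios near 0.2 for zinc and 1.6 for manganese.
4. Refine the element that both measurements support.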